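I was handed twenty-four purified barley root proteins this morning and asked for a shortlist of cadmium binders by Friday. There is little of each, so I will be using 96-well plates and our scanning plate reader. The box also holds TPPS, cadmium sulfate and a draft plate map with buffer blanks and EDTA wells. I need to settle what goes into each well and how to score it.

The usual approach would be to mix each protein with Cd–TPPS in buffer and pick the wells that rise at 414 nm, but that could discard real binders. A protein can take the cadmium and also hold the liberated dye, red-shifting it toward the complex's 432 nm band. That happens in a well just as in a cuvette. I need SDS to keep the dye off the proteins.

First, I will combine HEPES–NaOH at pH 8.0, TPPS and cadmium sulfate, wait for the 432 nm band, and then add detergent. Final well concentrations will be 50 mM buffer, 2 µM dye, 6 µM cadmium and 0.1% SDS. I must avoid bubbles and make sure the shorter light path gives enough signal.

Next comes the check that matters most. I will scan cadmium-free dye with and without each protein, both with and without SDS. That shows how far each protein moves the band. I will begin at 0.1% and settle on the least SDS that keeps the maximum at 414 nm with my largest protein addition.

For the screen itself, each protein goes in at about 0.05 mg/mL, and I will read from 400 to 450 nm. A hit must gain at 414 nm and lose at 432 nm compared with protein-free wells.

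The map also needs lysozyme at 0.1 mg/mL as a negative, and EDTA together with each protein. EDTA alone says nothing about masking. If the combined well lacks a 414 nm peak, I cannot score that protein.

This recipe rests on few samples, so my shortlist will be provisional and unranked. SDS might unfold some candidates, weak or slow binders might escape, and excess cadmium might satisfy scarce sites without any dye release. I will send hits and important negatives for titration calorimetry, with neither dye nor detergent present.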